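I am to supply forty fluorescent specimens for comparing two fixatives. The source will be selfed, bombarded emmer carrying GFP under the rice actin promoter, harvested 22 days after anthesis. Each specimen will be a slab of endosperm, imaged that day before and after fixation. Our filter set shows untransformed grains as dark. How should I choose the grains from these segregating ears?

Autofluorescence is the obvious worry, but untransformed grains are dark under our filters, so a glow means GFP.

The quickest method is to pick by endosperm. That gives me pause, because it resembles choosing a whole individual by one of its tissues, and tissues that inherit the same insert needn't both express it. In bombarded emmer, bright endosperms overpredict bright seedlings by about a tenth, and completely in some events, even with this constitutive promoter. A 3:1 ratio is no protection, so anyone wanting expressing seedlings has to check each event.

For that error to arise, though, the tissue scored must differ from the tissue used. Mine are the same piece of endosperm on the same day. A grain whose embryo would have stayed dark still gives me a perfectly good slab.

So I'll cut the grains, look at the exposed endosperm, take forty that fluoresce and divide them between the fixatives. No germination test is needed.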